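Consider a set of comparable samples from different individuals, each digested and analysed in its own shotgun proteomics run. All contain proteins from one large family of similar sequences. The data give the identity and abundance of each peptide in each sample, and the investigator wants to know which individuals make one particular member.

A protein that is present yields substantial signal along its length, whereas an absent family member can yield scattered, weak "unique" peptides. Both can pass a two-peptide rule, and neither need reach zero.

It follows that extent and strength together distinguish them. Divide the residues each sample covers with exclusive peptides by those so covered in any sample, and plot this against the peptides' mean abundance. High values on both indicate presence, and low values indicate probable absence.

Mixed tandem mass tag batches erase the coverage difference, so they require intensity comparisons with same-batch known negatives and independent confirmation.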